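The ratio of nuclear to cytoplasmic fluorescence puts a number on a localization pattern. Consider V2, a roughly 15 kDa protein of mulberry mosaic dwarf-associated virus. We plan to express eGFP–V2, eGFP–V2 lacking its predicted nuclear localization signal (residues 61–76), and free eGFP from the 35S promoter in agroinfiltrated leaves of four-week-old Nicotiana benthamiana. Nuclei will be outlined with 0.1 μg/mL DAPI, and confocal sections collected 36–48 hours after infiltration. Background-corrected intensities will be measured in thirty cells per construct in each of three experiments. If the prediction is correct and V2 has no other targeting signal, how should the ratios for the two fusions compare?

Full-length eGFP–V2 should have the higher ratio, with fluorescence concentrated in the nucleus. The ratio for the deletion should fall toward that of free eGFP.

An intact localization signal lets importins carry the fusion into the nucleus faster than it leaks out. Without residues 61–76, that active accumulation stops. The shortened fusion is only about 40 kDa, however, so as a monomer it can still diffuse through nuclear pores over 36–48 hours. It should therefore appear in both compartments.

Could the deletion lower the ratio simply by making the protein scarce or unstable? Both intensities come from the same cell, so a drop in abundance cancels, provided the signal stays above background. Cleavage that released fluorescent eGFP would give a diffuse pattern, but that is already what we expect from a fusion that has lost its only targeting signal. Neither changes the predicted order. The deletion may be dimmer, but it should resemble the free eGFP control, while intact V2 shows clear nuclear enrichment.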